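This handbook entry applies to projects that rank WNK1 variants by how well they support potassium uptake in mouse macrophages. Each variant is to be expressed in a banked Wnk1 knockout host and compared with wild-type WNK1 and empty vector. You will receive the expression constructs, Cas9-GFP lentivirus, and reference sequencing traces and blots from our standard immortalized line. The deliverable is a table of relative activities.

A rushed table could score inactive variants as functional, because the best clone from our standard line will probably retain one working allele. Complete loss promotes NLRP3 activation and appears to be selected against.

1. Build the host from macrophages lacking caspase-1, ASC or NLRP3. This matters most, because it blocks the pyroptosis thought to remove nulls.
2. Check that LPS followed by nigericin releases no IL-1β, since a working pathway would restore the pressure.
3. Target Wnk1 exon 1, sort for GFP and grow 30–40 single clones. At about one null per five clones, this leaves spares.
4. Sequence both alleles and blot for WNK1, because a faint band is not a knockout. Its size calls for a gradient gel and overnight cold transfer.
5. Include control clones from the same parent, so that background differences do not distort the activities.
6. Measure LDH release during uptake assays, because damaged cells leak potassium.

The expected yield is provisional and the cause of loss is inferred. Record your own null frequency before scheduling the variant panel.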